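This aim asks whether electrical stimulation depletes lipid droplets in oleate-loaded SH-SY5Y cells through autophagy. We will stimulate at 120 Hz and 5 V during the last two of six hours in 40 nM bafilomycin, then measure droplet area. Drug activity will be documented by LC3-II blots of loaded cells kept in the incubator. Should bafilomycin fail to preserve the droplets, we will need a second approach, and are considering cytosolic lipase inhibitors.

The fallback treats an inhibitor's failure to prevent something as grounds for leaving its pathway. That reasoning breaks down when the inhibitor is checked apart from the intervention, which may itself interfere with the block.

Your incubator cultures never receive current. In this line, these stimulation settings can remove most of the LC3-II that bafilomycin builds up. The evidence is sparse, the reason is unknown, and lipid loading could alter the response. You might nevertheless turn to lipases while autophagy remains untested.

Please make the first contingency a test of bafilomycin under stimulation. Cross drug and vehicle with stimulation and sham in oleate-loaded cells, maintain the drug throughout, and lyse immediately when the pulses end. Compare the drug-induced rise in normalized LC3-II between sham and stimulated dishes. If stimulation substantially reduces it, check viability and lysosomal pH, and consider ATG7 depletion, an untested alternative that also needs validating under stimulation. Droplet loss counts against autophagy only once a block demonstrably holds.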